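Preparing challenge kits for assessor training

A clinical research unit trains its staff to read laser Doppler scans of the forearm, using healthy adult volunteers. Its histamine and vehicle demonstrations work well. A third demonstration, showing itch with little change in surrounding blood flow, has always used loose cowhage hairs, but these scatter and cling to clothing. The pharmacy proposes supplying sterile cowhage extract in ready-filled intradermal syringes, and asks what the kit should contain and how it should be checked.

The move from hairs to syringes is the detail that matters. Cowhage is nearly flare-free only when its spicules deliver it. Injected extract causes more pain and a flare roughly ten times as large, apparently because it reaches deeper mechano-insensitive C-fibres. Trainees would be shown the very response that the demonstration is supposed to lack. Chloroquine is no remedy, since it too flares on injection and gives little itch.

A syringe kit should contain β-alanine and dilute BAM8-22. Both evoke itch mainly through mechanosensitive fibres. Although BAM8-22 can release histamine from mast cells and redden the injection point, it remains suitable at a low dose.

Make up β-alanine at 8.9 mg/mL (100 mM) and BAM8-22 at 0.04 mg/mL (about 20 µM) in synthetic interstitial fluid at pH 7.4. Recipes for loading spicules are 10 and 100 times stronger, respectively, and must not be substituted. Give 50 µL of each intracutaneously at its own volar forearm site, add a vehicle site, and leave at least 10 minutes between injections.

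Position the scanner 30 cm away, covering about 4.5 × 4.8 cm. Record a baseline image and further images at 1.5 and 3.5 minutes. Ask for separate 0–10 scores of itch and pain every 10 seconds for 6 minutes.

For each post-injection image, area equals the number of pixels above baseline noise multiplied by the area of one pixel. Retain the larger of the two areas. About 1 cm² is a reasonable initial limit, but adjust it using the vehicle and histamine responses, because local redness sometimes runs slightly over.

Pilot the kit before teaching with it, and review any site that shows spreading flare or peak itch below 1, since individuals vary. The evidence base is small, and the explanation by depth is an inference. Higher doses, other body sites and diseased skin each require fresh validation.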